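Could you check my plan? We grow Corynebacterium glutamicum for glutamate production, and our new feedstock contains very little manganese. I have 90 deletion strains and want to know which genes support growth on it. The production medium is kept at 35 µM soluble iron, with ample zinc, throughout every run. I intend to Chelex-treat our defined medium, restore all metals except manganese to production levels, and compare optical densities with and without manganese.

Go ahead with that design. Restoring iron causes trouble when you want any gene that helps with manganese scarcity, because even 1 µM can rescue a sensitive mutant. That goal calls for omitting manganese, iron and zinc together. Your cells, however, always have plentiful iron in production, so a defect that iron erases would not affect your process.

Preculture in your manganese-free recipe, then grow each strain with and without manganese. Divide mutant by wild-type blank-corrected density before the plateau, and pursue strains whose low ratio moves toward one with manganese.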